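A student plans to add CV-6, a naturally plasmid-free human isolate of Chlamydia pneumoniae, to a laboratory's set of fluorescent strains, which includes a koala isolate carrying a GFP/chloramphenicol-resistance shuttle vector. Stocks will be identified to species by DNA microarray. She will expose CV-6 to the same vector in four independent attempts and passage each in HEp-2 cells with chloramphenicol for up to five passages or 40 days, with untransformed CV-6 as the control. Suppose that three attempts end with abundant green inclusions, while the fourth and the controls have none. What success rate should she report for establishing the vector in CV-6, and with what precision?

She should report three successes in four attempts, or 75%, with an exact 95% binomial confidence interval of about 19% to 99%. The vector can be established in CV-6, but four attempts give only a very rough idea of how often the procedure works.

The unit is the independent attempt. The many inclusions in a successful culture may descend from a single transformant, so counting them adds no precision. The fourth attempt counts as a failure within the limit of five passages or 40 days. One different outcome would have moved the estimate to 50% or 100%, which is why the raw count should accompany the percentage.

The fluorescent koala isolate deserves a thought, since it would survive chloramphenicol and a species-level microarray would not distinguish it from CV-6. However, it would have to enter three separate attempts while missing the controls. Contamination of the CV-6 stock, the HEp-2 cells or shared medium should have turned the controls green too, and they have no inclusions. Chlamydiae do not multiply in medium, so the remaining route is repeated transfer of infectious material into only the vector-treated cultures, which is unlikely with ordinary separate handling. Transformation explains the pattern much more readily, and a plasmid-free recipient has no resident plasmid to compete with the vector.

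Her report can read: "The vector was established in CV-6 in 3 of 4 independent attempts (75%; 95% CI 19–99%)."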